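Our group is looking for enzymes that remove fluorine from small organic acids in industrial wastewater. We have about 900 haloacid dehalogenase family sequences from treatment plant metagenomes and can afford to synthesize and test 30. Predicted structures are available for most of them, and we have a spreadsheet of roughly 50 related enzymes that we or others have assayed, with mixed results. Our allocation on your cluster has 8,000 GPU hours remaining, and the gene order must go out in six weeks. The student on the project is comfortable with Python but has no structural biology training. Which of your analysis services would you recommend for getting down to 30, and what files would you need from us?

I'd recommend a classifier trained on your assayed enzymes' full-length sequences. Your student can handle this in Python without GPUs. Skip docking and molecular dynamics. Neither pocket compactness nor tree position reliably identifies defluorinases in this family, and residues outside the active site, notably the C-terminus, can matter.

1. In week one, align candidates and assayed enzymes with structure-aware MAFFT-DASH, keeping the termini and dropping fragments and those missing the catalytic aspartate.
2. In weeks two and three, one-hot encode the variable columns, train a random forest and rank by defluorination probability. This approach is lightly validated, mainly for fluoroacetate, so hold out whole sequence clusters and compare it with nearest-homolog ranking. If neither predicts well, select for diversity.
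3. In week four, have a structural biologist check the top 60 for intact folds and active sites.
4. In week five, choose about 20 diverse high scorers, eight with lower scores or from unexplored clusters and two positive controls, leaving a week spare.

The files needed are:

1. A protein FASTA covering candidates and assayed enzymes.
2. Structures in PDB or mmCIF format, with confidence scores and matching IDs.
3. The spreadsheet as a CSV with substrates, conditions and rates, distinguishing inactive enzymes from those that never expressed.
4. A list of target acids, with wastewater pH and temperature.

Search your metagenomes for fluoroacetate dehalogenases too, since they belong to a different fold and your search probably missed them. If your targets are trifluoroacetate or other perfluorinated acids, reconsider before ordering, as neither family is likely to work.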